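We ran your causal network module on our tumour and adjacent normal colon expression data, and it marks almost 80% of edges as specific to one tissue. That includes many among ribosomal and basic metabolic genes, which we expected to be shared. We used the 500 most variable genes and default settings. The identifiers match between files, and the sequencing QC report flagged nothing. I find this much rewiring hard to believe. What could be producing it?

Most of that 80% is probably estimation noise. With 500 genes and typical cohort sizes, two separately fitted networks can disagree on most edges even when the biology is identical. Tightly correlated genes, such as ribosomal ones, are especially affected because many alternative edges fit almost equally well. Unequal sample numbers make this worse.

The quickest check is to split one tissue into random halves and compare their networks, then compare tumour with normal at that same sample size. Repeat about 20 times, ignoring edge direction. If disagreement within a tissue approaches that between tissues, instability explains most of it. In that case, reduce to 100 to 150 genes or module scores, run 200 subsamples, and keep edges found in at least 70% for either tissue. Call one tissue-specific only if a regression with a tissue interaction supports it, accounting for patient pairing and multiple testing.

If the networks reproduce within tissues, suspect cell composition next. Epithelial, stromal and immune proportions vary greatly in colon samples, and the most variable genes often track them. Estimate those proportions with a tool such as EPIC, adjust for them and rerun.

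Finally, plot each tissue's leading principal components against batch, RNA integrity and depth, which can distort correlations despite passing QC, and adjust where needed. If individual edges remain unstable, report differences between pathways.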